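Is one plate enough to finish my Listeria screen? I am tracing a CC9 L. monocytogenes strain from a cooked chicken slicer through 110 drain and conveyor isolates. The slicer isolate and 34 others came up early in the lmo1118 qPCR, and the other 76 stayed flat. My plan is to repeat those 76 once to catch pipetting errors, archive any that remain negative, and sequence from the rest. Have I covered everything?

A repeat catches pipetting errors, but an isolate that has lost lmo1118 will be flat both times. It can still be almost identical to your slicer isolate across the rest of its genome.

Spend those reactions finding out what the 76 are. Pick the most common other clonal complex at your plant, or in poultry processing if you have no history. Test for it, archive the definite positives, and carry the rest to the next assay.

Be strict, since a false positive now discards a possible match. For each assay, run isolates of known type, both positive and negative, at your usual DNA input. Accept only Ct values up to just above the early true positives, even if the published protocol allows more.

Anything unclaimed or intermediate should be confirmed as L. monocytogenes and sequenced. Add a selection of your 34 and a few archived isolates, and let distance from the slicer genome determine matches. If a flat isolate proves to be CC9, look for lmo1118 in its raw reads to tell gene loss from a failed reaction.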